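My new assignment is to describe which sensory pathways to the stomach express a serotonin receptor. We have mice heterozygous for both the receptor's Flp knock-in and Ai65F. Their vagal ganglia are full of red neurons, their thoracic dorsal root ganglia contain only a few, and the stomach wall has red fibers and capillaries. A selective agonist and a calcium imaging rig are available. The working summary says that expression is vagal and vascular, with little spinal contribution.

Two parts of that summary outrun the images. The capillaries are probably background, as Ai65F can label gastric vessels reproducibly without Flp. That pattern is not widely documented, so I will check stomachs and both ganglia from driverless, single-copy animals, processed and imaged alongside ours. Any cell type labeled in both genotypes stays out of the summary, even as a claim about past expression.

The spinal conclusion assumes that dark neurons lack the receptor. Yet good vagal labeling can coexist with missing most expressing neurons in dorsal root ganglia. I will apply agonist and record from red and dark neurons in each ganglion type. Red responders divided by all red neurons gives predictive value, while red responders divided by all responders gives sensitivity. The first can be excellent when the second is poor, and only high sensitivity would let me interpret scarce label as scarce expression.

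If many dark neurons respond, I will repeat the recordings in intact ganglia to exclude a culture artifact and try another reporter. Equally sparse labeling with that reporter would point to the driver.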